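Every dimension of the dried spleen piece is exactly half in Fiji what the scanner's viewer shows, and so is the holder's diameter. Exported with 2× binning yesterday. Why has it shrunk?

It hasn't shrunk. Fiji is almost certainly using the original voxel size for the binned data. Binning by two halves the number of voxels along each axis and doubles their size, so the old calibration makes everything measure exactly half, including the holder.

Open Image > Properties and set the pixel width, height and voxel depth to twice the original value, so a 5 µm scan becomes 10 µm. Check the unit too, and leave Global unticked so that you don't recalibrate other open images. Confirm that the slice count also halved, because some exports bin only within each slice, in which case the slice spacing stays as it was. Then measure the holder against calipers and save as TIFF to keep the calibration.

If Fiji already shows the doubled value, check whether the stack was downsampled again on import, and whether the viewer agrees with the calipers.

You don't need to rescan. Provided all three axes were affected, multiply any existing lengths by two, areas by four and volumes by eight, and rerun anything that used a size cutoff in physical units. Check yesterday's other exports as well, since the old voxel size may have come from a copied log file.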